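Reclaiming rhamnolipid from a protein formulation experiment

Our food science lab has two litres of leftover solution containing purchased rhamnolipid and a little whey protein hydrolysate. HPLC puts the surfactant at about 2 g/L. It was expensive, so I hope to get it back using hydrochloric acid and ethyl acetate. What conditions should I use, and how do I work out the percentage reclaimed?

Find the pH that leaves the least scum between the layers, since that material can apparently hold much of your surfactant. Either overdoing or skimping on acid can increase it. About 3 suits minimal culture medium, but your mixture is untested, and its peptides may cause trouble regardless. Extract small triplicates at pH 2, 3, 4 and 5. For each, calculate 100 × (solvent concentration × measured solvent volume)/starting mass, and scale up the best. Do not calculate from what remains in the water, which can approach zero even when little is reclaimed.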